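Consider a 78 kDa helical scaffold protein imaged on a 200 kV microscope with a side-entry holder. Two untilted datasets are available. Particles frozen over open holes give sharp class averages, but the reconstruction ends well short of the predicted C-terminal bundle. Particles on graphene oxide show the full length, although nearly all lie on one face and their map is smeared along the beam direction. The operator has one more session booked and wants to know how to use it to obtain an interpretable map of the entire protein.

Such pairs of datasets arise because the protein meets different surfaces. In open holes, the air–water interface probably damages part of most molecules. Graphene oxide (GO) protects that part, or perhaps stabilizes a naturally disordered region, but favors certain orientations.

The obvious response is to abandon the open holes and tilt the GO grid. Tilting costs signal, however, and the short map describes only the majority of particles. An intact minority may already hold the views that GO lacks, so search for it first.

Process the GO data alone, and compare similar views between preparations to identify the density that marks a whole molecule. Then restore the entire open-hole stack, including rejected classes. **Remove the well-populated classes of partial molecules, and repeat 2D classification on the remainder with more classes.** This gives rare views room to form their own averages. Vary the number and repeat until no new complete views appear. Keep even sparse classes if they show both secondary structure and the bundle. Rely on this selection, since 3D classification can separate whole from partial molecules less accurately.

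If the recovered orientations complement those on GO, merge the intact sets, remove duplicates and refine. Inspect angular coverage and directional resolution, and compare the helix count with the prediction. Tighten the selection if the bundle fades.

If useful views are present but scarce, spend the session on untilted open holes, in the thinnest ice that holds particles. The number of micrographs required is the number of particles needed divided by the intact yield per micrograph. Holey gold offers more consistent quality, though you should not expect a higher intact fraction.

Evidence for this recovery is limited to one protein, so measure your own yield. If complete classes are absent or repeat the GO views, try a small set at 30–35° tilt. Results vary at this size, so continue only if it adds detailed new views and improves the map.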